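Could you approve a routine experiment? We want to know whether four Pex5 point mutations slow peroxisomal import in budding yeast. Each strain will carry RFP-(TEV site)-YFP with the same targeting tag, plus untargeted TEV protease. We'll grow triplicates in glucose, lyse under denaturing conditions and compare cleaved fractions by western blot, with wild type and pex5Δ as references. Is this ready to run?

Your calculation treats a molecule as safe once it has been delivered. Yet a compartment that takes in assembled complexes may also take in an enzyme clinging to its substrate. Product made after delivery is then indistinguishable, by size, from product made before it.

TEV protease probably reaches the peroxisome on the reporter and cuts it there. Your wild type would look slower than it is, its lead over the mutants would shrink, and you could call a damaging mutation harmless. Matching bands can conceal roughly a tenfold gap in import before cleavage. Neither denaturing lysis nor pex5Δ tests for cutting inside the organelle.

Change the readout before you start. The same reporter will do, because RFP cut loose in the cytosol has no tag and stays there, while RFP cut loose after import remains in peroxisomes. Keep reporter expression fixed, and vary protease over about a hundredfold range, with a zero. On a confocal microscope, find the peroxisomes by YFP and divide their mean RFP brightness by that of the cytosol, subtracting background from both. Compare all alleles at one protease level where both signals can be measured. Provided peroxisomal volume is similar, a ratio below wild type indicates slower import.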